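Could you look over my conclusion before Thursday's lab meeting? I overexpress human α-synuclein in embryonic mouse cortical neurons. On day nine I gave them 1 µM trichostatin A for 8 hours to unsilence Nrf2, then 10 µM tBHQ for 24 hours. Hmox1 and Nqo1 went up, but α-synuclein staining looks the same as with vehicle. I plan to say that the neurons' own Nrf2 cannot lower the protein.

Your tBHQ dose is where cortical neurons start suffering Nrf2-independent stress. That stress may cancel the benefit even while target genes rise, although this explanation is unproven. Hold your conclusion and titrate tBHQ against 5–250 nM CDDO-TFEA for 8 hours. Measure Nrf2 activation by Srxn1 in astrocytes, and stress by Jun in astrocyte-free neurons. At matched Srxn1 induction, choose an effective dose that neither raises Jun nor kills neurons by 48 hours. Expect this to favour CDDO-TFEA, which does lower α-synuclein after trichostatin A, and repeat your staining with it.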